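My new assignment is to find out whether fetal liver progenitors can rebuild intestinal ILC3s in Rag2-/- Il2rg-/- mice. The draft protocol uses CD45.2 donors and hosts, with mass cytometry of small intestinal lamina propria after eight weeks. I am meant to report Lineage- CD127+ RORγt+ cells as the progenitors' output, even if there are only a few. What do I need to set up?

Hosts described as ILC-free can still put cells in an ILC gate. Certain Rag2-/- Il2rg-/- mice have a few Gata3-high, ST2- CD25- lung cells without transplantation, though labs' results conflict. For gut ILC3s, that only tells me to check.

I need about three identically conditioned, untransplanted hosts, acquired as deeply as recipients, beside wild-type intestine. Requiring ST2 and CD25 is a lung ILC2 approach and won't suit ILC3s. Since even tiny outputs must count, I need direct evidence of origin. I will add the controls and switch to CD45.1 donors.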